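Whatever carries an ingredient has effects of its own, and a control without the carrier hides that fact. Offer fruit flies a droplet of plain agar, and they linger far longer than at water, sometimes about as long as at real bait. Nobody knows whether sight, moisture or smell draws them. So two baits could both beat water handsomely, and tie with each other, while telling you little about either recipe.

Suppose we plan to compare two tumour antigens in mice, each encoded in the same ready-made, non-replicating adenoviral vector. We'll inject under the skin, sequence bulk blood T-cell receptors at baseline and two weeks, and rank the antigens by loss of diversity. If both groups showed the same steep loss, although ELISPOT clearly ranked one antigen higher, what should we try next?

Notice that both treatments share a vehicle, which neither baseline contains. A large response to a shared vehicle flatters every treatment and can bury their differences. Our vector is the droplet, our antigens are the recipes, and the first bleed is the water. We might call both antigens equally powerful when neither accounts for much of the loss. Deeper sequencing wouldn't resolve that.

There is a particular reason for suspicion. With lentiviral vaccines in mice, the empty vector can reduce diversity roughly tenfold, about as far as the vaccine, even when ELISPOT responses are almost all against the antigen. The evidence is modest and the cause unsettled, so our adenoviral case needs its own test.

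Repeat with a third group given empty vector, prepared alike and delivered at the same dose, route and times. Sequence all groups before and after, downsample equally, and compare each antigen's change with that control's. Also total the clones above one percent and examine V and J segment usage, which may reveal antigen effects where diversity gives a tie.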